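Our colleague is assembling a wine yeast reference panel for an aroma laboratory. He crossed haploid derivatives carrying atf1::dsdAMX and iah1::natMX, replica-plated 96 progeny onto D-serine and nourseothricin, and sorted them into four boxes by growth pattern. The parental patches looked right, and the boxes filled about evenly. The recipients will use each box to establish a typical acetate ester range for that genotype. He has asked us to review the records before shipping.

Verify ATF1 by PCR from every tube before it ships. Use three primers: one beside the locus, one within dsdAMX and one within ATF1, arranged so that intact and deleted alleles differ in product size. Include the two parents and a reaction without DNA. No band calls for another attempt, while two bands call for restreaking and a ploidy test.

The D-serine labels deserve this effort because they can be much less reliable than the nourseothricin labels. Noncarriers might show background growth, and carriers might grow poorly. Such swaps can leave the boxes equally full and the parental patches convincing, yet the recipients would get broadened ester ranges with averages pulled together.

For IAH1, about 30 tubes drawn from all boxes make a reasonable check, although finding no errors only bounds the rate below roughly 10%. Any confirmed mistake means testing all 96.

There is too little evidence to predict the D-serine error rate in wine strains, so he should count mismatches in each direction. He should retest those from single colonies, withhold unresolved strains, and send plate, PCR and final assignments with the panel.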